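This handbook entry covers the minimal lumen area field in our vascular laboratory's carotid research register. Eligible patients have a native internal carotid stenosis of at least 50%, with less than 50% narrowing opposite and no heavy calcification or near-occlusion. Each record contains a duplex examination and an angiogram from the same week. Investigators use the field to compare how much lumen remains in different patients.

1. Measure the complete narrowing (L, mm) in diastole, in its longest angiographic view. Longer lesions show faster jets at a given area, so velocity alone exaggerates their tightness.
2. Flag lengths below about 7 mm, where this effect is not evident.
3. Enter 0.31 × L/(PSV − 2.02) as approximate area in mm², because peak-systolic velocity (PSV, m/s) tracks length divided by area.
4. Omit unreliable entries, meaning PSV near or below 2.02, or areas exceeding the normal distal lumen.
5. Audit against intravascular ultrasound, because findings elsewhere are inconsistent.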